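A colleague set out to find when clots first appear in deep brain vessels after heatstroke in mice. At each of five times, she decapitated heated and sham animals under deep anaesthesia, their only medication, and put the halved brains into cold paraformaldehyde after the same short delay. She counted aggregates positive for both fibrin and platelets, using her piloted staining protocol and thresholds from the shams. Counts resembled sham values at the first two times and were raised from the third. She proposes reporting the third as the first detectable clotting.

Her reading is sound, and she can write it up. A histological onset date becomes doubtful when the vessels were flushed before fixation or the animals were pretreated with heparin. The first coagula are often mobile or loosely attached, so a flush can carry them off, while heparin suppresses their formation. Sections prepared that way tend to show only the later, firmly lodged deposits.

These brains went into fixative with their blood still inside, and the mice received only anaesthetic. There was no step at which loose aggregates could be flushed out, so no extra cohort is needed to look for them. Her double stain distinguishes aggregates from retained plasma, and shams fixed after the same delay account for clotting after death.

She should finish the ordinary analysis, using one value per mouse and comparing heated with sham animals at each time. The figure should show individual animals and confidence intervals. The report can then state that clotting became detectable between the second and third collections in the regions she sampled.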